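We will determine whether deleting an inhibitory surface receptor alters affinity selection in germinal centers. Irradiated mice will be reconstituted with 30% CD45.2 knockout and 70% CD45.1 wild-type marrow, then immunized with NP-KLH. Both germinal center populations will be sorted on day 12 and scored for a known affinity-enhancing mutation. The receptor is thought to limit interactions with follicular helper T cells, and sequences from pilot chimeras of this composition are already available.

The wild-type cells in these chimeras depend on the same helper T cells that the knockout may engage more effectively. Their own selection could therefore change, and a wild-type gain could be mistaken for a knockout defect. The pilot lacks control mixes, so it will be reported only as a difference relative to competing wild-type cells.

We will build knockout:reference and wild-type-littermate:reference chimeras in parallel, sharing the reference marrow preparation, allotype arrangement, 30:70 ratio, cell dose and immunization. Groups will be about equal in size because attribution depends on the noisier comparisons between animals.

For every mouse, we will calculate the fraction of sequences carrying the mutation within each sorted population. We will display all four populations, with means denoted M (knockout), Rm (its partner), W (littermate) and Rw (its partner). Ratios will not be used to decide which population changed.

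Three contrasts will be reported with confidence intervals, with mouse as the replicate and experiment as a block.

- M − W will estimate the change in knockout cells under competition.
- Rm − Rw will estimate the change in neighboring wild-type cells.
- (M − Rm) − (W − Rw) will estimate the corrected competitive gap.

Our conclusions will rest on the first two. The third is their difference and can be large even if the knockout is unchanged.

We will verify that W and Rw are similar and that any reference shift recurs across cohorts. The reference will be considered stable only if the interval for Rm − Rw excludes a meaningful share of the gap, defined before sequencing. Follow-up chimeras with more knockout marrow will test whether the shift grows, and unmixed groups will test whether the phenotype requires wild-type competitors.

Evidence for reference shifts is limited to one receptor in mouse B cells, and stricter selection through lost help remains an unproven explanation. We will therefore assume neither a size nor a direction.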